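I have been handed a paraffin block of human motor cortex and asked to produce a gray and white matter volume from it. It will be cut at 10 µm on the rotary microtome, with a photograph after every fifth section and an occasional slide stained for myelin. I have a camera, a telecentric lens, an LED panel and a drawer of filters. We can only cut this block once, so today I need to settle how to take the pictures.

Shooting straight on would record deeper cortex through the wax. I'll begin with the panel and camera on opposite sides at Brewster's angle, arctan(n), roughly 57° from the normal, and set a polarizer to pass the s-polarized reflection.

I mustn't collect there, though. That position isolates the surface, but I would get faint anatomy under heavy knife lines, probably because the wax reflection swamps the tissue's light.

Once both gray and white matter are exposed, I'll leave the camera and polarizer alone, lift the panel a few degrees and aim it down at the block. No standard offset exists, so I'll try several on one face. If stripes overwhelm the anatomy, I go further. If submerged cortex appears, I come back. Leftover stripes can be filtered later.

Then I'll clamp the panel and identify the cortical ribbon by its anatomy before choosing thresholds, because the move can swap which tissue is brighter.

Support for this lighting is only qualitative, so I'll check boundaries against the myelin slides and reslice the grid-corrected stack to look for depth smearing.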